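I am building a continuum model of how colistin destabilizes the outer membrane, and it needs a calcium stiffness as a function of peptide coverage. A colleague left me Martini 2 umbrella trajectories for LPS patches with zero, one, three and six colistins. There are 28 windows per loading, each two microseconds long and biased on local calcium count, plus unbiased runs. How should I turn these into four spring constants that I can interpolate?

Your constants depend on whether the fitted windows are in the same physical state. Martini 2 can freeze the sugars, ions and water of a calcium-depleted patch, and more colistin means less depletion is needed. Such windows look well converged, yet fitting them could give your coverage dependence the wrong sign.

1. Put all runs on the coordinate ξ = N/(πr²), where N is the smoothly switched calcium count in a membrane-spanning cylinder. Use your colleague's radius; about 1.2 nm covers a small aggregate. Count phosphates too, as they tend to leave with calcium.
2. Make separate lateral density maps of calcium, LPS core and headgroup water, averaged over the second microsecond of every window. Moving beads smear out, and frozen ones form distinct dots. Water is the clearest indicator because even unfrozen LPS moves slowly.
3. Using the same frames, compute RMSF = √⟨|x − ⟨x⟩|²⟩ from each lipid A phosphate's position x. Plot the average against ξ for each coverage.
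4. Taking the unbiased, colistin-free run as normal mobility, locate each onset where RMSF falls and dots emerge. Compare early and late blocks to learn when freezing sets in.
5. Now construct the profiles, checking overlap and convergence, and mark the frozen stretches. Near each minimum, fit F = k(ξ − ξ₀)² + c. Here ξ₀ is the preferred calcium density, c is an offset, and smaller k means easier displacement.
6. Interpolate k only if the fits lie in a range where all four systems are mobile. If there is none, or k climbs in step with freezing, report that these data cannot isolate your parameter.
7. Test the sign with atomistic runs, with and without colistin, examined in the same way.

Excluding frozen windows is not a validated correction. The evidence is limited, and some ordering may be real, so treat even the surviving constants as provisional.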